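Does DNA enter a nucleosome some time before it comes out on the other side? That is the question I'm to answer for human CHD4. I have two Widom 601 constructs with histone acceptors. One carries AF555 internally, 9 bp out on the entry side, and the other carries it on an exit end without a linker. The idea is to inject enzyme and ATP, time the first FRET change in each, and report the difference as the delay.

That subtraction assumes that both clocks mark sliding. My exit signal does, since it ignores binding. My entry signal rises when CHD4 merely binds, to around half the ATP amplitude, and resets at much the same frequency. I could end up reporting the wait between binding and exit as the passage of DNA. The entry dye also reduces sliding, so I can't assume that the constructs are equivalent.

Most of all, I need entry traces with CHD4 alone and with non-hydrolysable AMP-PNP, aligned to injection just like the ATP traces. Only the rise above those belongs to hydrolysis. I won't use resets as timing marks for the motor.

Findings aren't uniform across labs, so I'll also test our own constructs beside unlabelled nucleosomes in a native-gel sliding time course, all stained identically. If the entry construct repeatedly falls behind, my delay could include a label effect. Exit traces can't fill in for the entry ones.

I'll compare the ATP-dependent excess with the exit steps if sliding matches, and otherwise report exit timing by itself.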